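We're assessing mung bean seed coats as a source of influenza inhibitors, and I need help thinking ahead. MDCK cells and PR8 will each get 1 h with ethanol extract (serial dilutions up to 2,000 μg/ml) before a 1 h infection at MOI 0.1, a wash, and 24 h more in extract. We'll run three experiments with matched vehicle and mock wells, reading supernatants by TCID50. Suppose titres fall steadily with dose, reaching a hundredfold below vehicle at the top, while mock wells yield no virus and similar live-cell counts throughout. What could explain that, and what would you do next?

I picture the cells first, sitting for about 26 hours in up to 2,000 μg/ml of a polyphenol-rich extract. That could plausibly poison them and reduce yield. But the extract-treated mock wells experience the same exposure and keep their live-cell counts, and vehicle is matched. A hundredfold drop through cell loss would require obvious destruction, so I would set that explanation aside.

The virus meets extract before infection, during attachment and again as progeny emerge. Polyphenols could bind particles, block haemagglutinin or inhibit neuraminidase, and any of these would be real antiviral activity. If the medium contains trypsin, however, tannins could also inhibit it and limit spread from an MOI of 0.1. That could contribute appreciably, and a trypsin activity assay would quickly show whether it does.

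Extract also travels into the TCID50 plate. If the lowest titres still have endpoints around a thousandfold dilution, only about 2 μg/ml remains there, so carryover is unlikely to explain the drop.

I would read this as real, dose-dependent inhibition of PR8 at concentrations the cells tolerate, most likely through action on virions or entry, although this schedule cannot identify the stage. Next I would separate the exposures: virus only, diluted well before infection; cells only, followed by washing; during adsorption only; and after entry only, over a single cycle of about eight hours. I would add haemagglutination and neuraminidase inhibition assays with extract-only controls, calculate the EC50 and a selectivity index or its lower bound, and then fractionate, including a tannin-depleted sample.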